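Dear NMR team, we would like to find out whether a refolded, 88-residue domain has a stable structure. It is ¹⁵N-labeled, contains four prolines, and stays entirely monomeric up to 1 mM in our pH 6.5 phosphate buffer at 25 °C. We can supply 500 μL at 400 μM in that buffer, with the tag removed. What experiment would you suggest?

Thank you for the details. You propose to assess a concentrated sample, and materials that cling to themselves can give weaker responses under those conditions. In protein NMR, a folded domain can even pass for a disordered one, because aggregation slows tumbling until only its flexible parts are visible.

That deception needs molecules to join into larger particles. Yours remain single at more than twice the concentration you will send, so it cannot arise here.

We suggest an ordinary HSQC of the sample as supplied, at 25 °C. Expect up to 83 backbone peaks. Wide dispersion will indicate a fold. If they are sharp and confined to about 7.8 to 8.5 ppm, read that as disorder and review your refolding conditions and construct boundaries.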